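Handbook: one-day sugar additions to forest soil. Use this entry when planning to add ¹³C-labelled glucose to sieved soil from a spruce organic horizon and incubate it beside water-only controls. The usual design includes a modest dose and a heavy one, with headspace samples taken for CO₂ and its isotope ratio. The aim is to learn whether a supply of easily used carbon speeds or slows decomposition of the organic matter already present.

Measure gross nitrogen mineralisation alongside CO₂. In this soil, a heavy dose cuts first-day native respiration by about 10–30% yet multiplies gross mineralisation roughly three to ten times, so the gas alone could point the wrong way on decomposition.

1. Set up water, a realistic dose and a high dose (1,280 mg per kg) in triplicate, since small pulses generally do less. Record whether doses mean glucose or carbon, which differ 2.5-fold.
2. Prepare one gas set and three extraction sets, because extraction destroys the sample. Use 10 g moist soil per jar at 20 °C.
3. Add 1.0 mL of water or 6.0 atom% ¹³C-glucose. Mix 0.5 mL of 99 atom% ¹⁵NH₄Cl (3.2 mg N per kg) into every jar, so that tracer and moisture match.
4. At 0, 4 and 24 hours, measure CO₂ and its ¹³C. Each time, shake one extraction set for an hour with 50 mL of 1 M KCl per jar, then filter. Stop at a day, because the calculation assumes steady rates and no return of immobilised label.
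5. Diffuse the ammonium onto acid traps with 0.2 g MgO, shaking for about 72 hours. Measure its amount (M) and ¹⁵N atom% excess (E), confirming that it stays measurable.
6. With A as atom% ¹³C of the glucose or respired CO₂, calculate native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).
7. Over time t, calculate gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

The extra ammonium more likely comes from microbes mining organic matter than from their recycling their own nitrogen. The lost respiration could mean that glucose is burned in place of either soil organic matter or cell reserves.

If the fluxes oppose each other, start by reporting each as amended minus control. Assign no direction to decomposition until you have measured microbial biomass nitrogen and breakdown itself, such as protein depolymerisation.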